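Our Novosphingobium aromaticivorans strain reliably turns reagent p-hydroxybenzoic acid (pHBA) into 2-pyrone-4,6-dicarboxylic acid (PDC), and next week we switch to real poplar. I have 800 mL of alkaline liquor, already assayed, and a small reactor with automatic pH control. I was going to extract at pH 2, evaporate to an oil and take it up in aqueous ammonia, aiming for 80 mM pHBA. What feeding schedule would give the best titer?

Change the workup first, to a pH 5.5 extraction followed by back-extraction with water. Your oil could need about four ammonium per pHBA, apparently because other acids come along. That means over 300 mM ammonium, roughly triple the level where conversion starts to falter, and slower feeding will not remove it.

Extract the adjusted liquor twice with 800 mL of ethyl acetate. Check recovery, since it is only established for material preheated at pH 2 and 121 °C for an hour. Wash the solvent with about twenty 200 mL portions of plain water, assaying as you go and maintaining at least 500 mL of ethyl acetate. Reduce the pooled water to around 75 mM pHBA, then neutralize with ammonium hydroxide.

Before committing the reactor, measure the ammonium-to-pHBA molar ratio. If it is much above one, clean up again or dilute. That ratio times your pHBA loading, plus net ammonium from pH control, should stay below about 100 mM.

Prepare medium with 45 mM pHBA and 50 mM glucose, as biomass feeds much stronger are unproven. Dose so that reactor pHBA stays under 20 mM, and look for nearly one PDC per pHBA.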